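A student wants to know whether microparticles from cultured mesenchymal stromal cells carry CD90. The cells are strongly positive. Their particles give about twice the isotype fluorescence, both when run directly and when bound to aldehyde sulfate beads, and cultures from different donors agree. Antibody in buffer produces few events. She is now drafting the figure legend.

**Question 1. Can she write that the particles carry CD90?**

She cannot yet. Antibody sticking to particles without the antigen can produce a shift this large. The isotype may stick less, and buffer contains no particles to stick to. Such background can recur with every donor, however bright the cells.

**Question 2. Which experiment should she do?**

Above all, she needs microparticles from cells verified as CD90-negative, ideally of several types. She should prepare all particles identically in serum-free medium and stain equal amounts with the same filtered, titrated anti-CD90, matching clone, fluorochrome and concentration. CD41 on platelet microparticles supplies a positive control.

In direct runs, she should analyse events with and without annexin V binding separately. Lysis in 0.05% Triton identifies vesicles, although it cannot validate the staining.

She should also try each antibody on particle-free beads blocked with, for example, glycine plus 5% bovine serum albumin, since blocking does not succeed in every lab. If background persists, she can stain about 15 µg of particle protein in 100 µl for 15 minutes and wash at 20,000 × g for one hour. She then resuspends in 1 ml, couples to 1 µl of beads overnight at 4°C, and washes at 300 × g. Antibody alone gets the same treatment to reveal any pelleted aggregates. Neither order is proven better, and CD90 can appear falsely positive even with pre-staining, so the negative particles stay in.

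**Question 3. How should she interpret the outcome?**

She subtracts negative particle fluorescence from stromal particle fluorescence. Detection requires a difference consistently larger than the variation among negative preparations. Similar shifts mean that no specific staining was detected, though small or dim vesicles could still carry CD90. Weak or important results deserve immunogold electron microscopy. Few markers have been checked this way, so each new antibody needs its own background measurement.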